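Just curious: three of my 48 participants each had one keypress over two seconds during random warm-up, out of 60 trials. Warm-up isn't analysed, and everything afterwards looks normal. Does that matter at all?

No, it doesn't matter. That's three slow presses out of 2,880 warm-up trials, or about 0.1%, and an occasional long pause is normal while people settle their fingers on the keys, glance away or think about the instructions. Absorbing those moments is what the warm-up is for.

Since those trials aren't analysed and all three people behaved normally afterwards, keep them in and carry on with your usual analysis.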